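Time spent in an unstabilised mixture turns starting material into something else. Medicago roots, for instance, chop up the chitin signal CO8 while their response to it is being measured. They receive less than the stated dose and look insensitive, unless an inhibitor restrains their enzymes.

Protein droplets formed after removal of a solubility tag also change as they stand. Arginine can dissolve young droplets, possibly by loosening contacts between proteins, but older ones are harder to recover, so treatment belongs early. The mechanisms differ, but both cases penalise delay.

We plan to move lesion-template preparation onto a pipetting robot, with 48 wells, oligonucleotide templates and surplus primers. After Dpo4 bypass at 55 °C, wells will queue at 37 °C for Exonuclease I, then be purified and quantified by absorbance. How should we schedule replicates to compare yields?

The queue gives active ingredients unplanned time together, so products can accumulate.

| Earlier case | On the robot |
|---|---|
| Root enzymes | Dpo4 |
| Intact CO8 | Free primers |
| Resistant droplets | Extended primer duplexes |

Any duplexes that survive purification would inflate yields, possibly more in later wells. Shuffling replicates would only spread that error.

At 37 °C, Dpo4 can turn transiently paired primers into dimers that Exonuclease I cannot digest, even with both enzymes added together. Schedule column purification immediately after bypass, removing polymerase and dNTPs before any queue. Add ThermoPol buffer to 1X, then digest for 4 minutes. Check the first and last wells by PAGE, and allow direct digestion only for PCRs with undetectable primers.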